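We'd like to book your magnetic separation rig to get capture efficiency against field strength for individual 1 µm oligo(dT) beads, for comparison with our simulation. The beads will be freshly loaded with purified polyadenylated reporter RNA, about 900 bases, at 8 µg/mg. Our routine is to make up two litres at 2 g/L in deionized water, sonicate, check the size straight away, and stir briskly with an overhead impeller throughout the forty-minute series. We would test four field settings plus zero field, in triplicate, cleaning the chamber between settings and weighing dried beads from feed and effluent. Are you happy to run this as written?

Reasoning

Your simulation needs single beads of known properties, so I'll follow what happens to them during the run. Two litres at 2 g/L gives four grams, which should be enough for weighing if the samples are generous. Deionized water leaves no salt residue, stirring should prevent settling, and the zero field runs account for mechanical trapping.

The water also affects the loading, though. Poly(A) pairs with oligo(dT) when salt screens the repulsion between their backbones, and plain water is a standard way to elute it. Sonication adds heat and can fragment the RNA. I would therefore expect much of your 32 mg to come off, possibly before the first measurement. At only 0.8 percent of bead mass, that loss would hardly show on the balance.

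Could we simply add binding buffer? Salt screens repulsion, so one might expect clumping. With SDS present the order is the reverse, something only experiment could have revealed, though the evidence so far is limited. Loaded beads stay near 1 µm in that buffer, while in stirred deionized water they agglomerate to several micrometres within minutes. Whatever RNA comes off, we can't count on its loss to keep them single.

Your immediate size check could therefore pass while most of the series measured clumps. Their magnetic force grows faster than their drag, so you would overstate single-bead capture. Sonicating harder would only reset the starting size, and brisk stirring doesn't stop the growth.

So I wouldn't run it as written. I'd book it with the beads sonicated in Tris buffer containing 0.5 M LiCl and 1% SDS, which also keeps the RNA paired. Please size the feed every five minutes, resonicating if it drifts, and rinse the collected beads before drying so that salt and detergent aren't weighed.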